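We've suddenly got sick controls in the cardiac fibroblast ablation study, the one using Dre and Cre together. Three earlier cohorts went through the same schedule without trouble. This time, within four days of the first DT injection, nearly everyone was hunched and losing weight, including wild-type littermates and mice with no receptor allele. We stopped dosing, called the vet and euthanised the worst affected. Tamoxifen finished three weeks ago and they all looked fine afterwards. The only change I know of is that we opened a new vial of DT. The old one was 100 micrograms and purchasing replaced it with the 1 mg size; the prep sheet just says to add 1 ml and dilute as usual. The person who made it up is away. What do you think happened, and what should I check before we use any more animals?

This was almost certainly a tenfold overdose. Adding 1 ml to the new vial gives 1 mg/ml instead of 100 micrograms/ml. Mice without the receptor are resistant to DT, but high doses still make them ill, which fits the timing and the sick wild types.

Quarantine the vial and all dilutions, then check the label, prep record and aliquot volumes, and message whoever made it. The quickest physical check is A280 on the stock, provided it has no carrier protein. Expect roughly 1.2 at 1 mg/ml versus 0.12 at the intended concentration. A gel against old stock or BSA standards also works.

If the concentration is right, suspect a more potent lot or a different formulation, followed by contaminated diluent or endotoxin. Compare the certificates, replace the diluent, and if necessary compare old and new toxin in a Vero cell killing assay.

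Tell the vet the suspected dose, continue fluids, warmth and wet food, and report the incident under your protocol. Save serum, heart, kidney and liver from any further culls. Survivors should not count as experimental animals.

Before restarting, rewrite the sheet to specify vial mass, stock concentration and dose per kilogram, with a second person checking. The 1 mg vial needs 10 ml in total to match your old stock. Then test the corrected preparation in two or three wild types and a few DTR mice for a week.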